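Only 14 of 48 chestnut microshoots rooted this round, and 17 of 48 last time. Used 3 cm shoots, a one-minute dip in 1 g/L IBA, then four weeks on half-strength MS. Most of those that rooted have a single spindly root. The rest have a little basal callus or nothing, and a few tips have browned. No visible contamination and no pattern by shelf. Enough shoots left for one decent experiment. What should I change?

I would change the auxin treatment first. Your two rounds are effectively identical, and single roots with little callus suggest that the dip gives too weak an induction.

Compare your current dip with 24 hours on medium containing 25 mg/L IBA, and with five days on 3 mg/L. My bet is the 24-hour treatment. Run each with and without darkness for the first five days, which often helps rooting but can worsen tip browning. With 96 shoots, that gives 16 per combination, spread over several vessels. With only 48, compare the three auxin treatments and darken just the two new ones.

After induction, use hormone-free half-strength MS throughout. Choose vigorous shoots with healthy tips, recut the bases and distribute sizes evenly. Browning often reflects poor calcium delivery or cytokinin withdrawal, so restore calcium to full strength and use vented lids.

At four weeks, score rooting, roots per shoot, callus and live tips. More roots after longer exposure would confirm weak induction. Heavy callus with stubby roots means excess auxin, so add charcoal after induction next time.

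If everything stays near a third, suspect the clone or its maturity, and restart from stump sprouts or other juvenile growth. Keep a few shoots multiplying, and save rooted ones with dead tips, since an axillary bud often takes over.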